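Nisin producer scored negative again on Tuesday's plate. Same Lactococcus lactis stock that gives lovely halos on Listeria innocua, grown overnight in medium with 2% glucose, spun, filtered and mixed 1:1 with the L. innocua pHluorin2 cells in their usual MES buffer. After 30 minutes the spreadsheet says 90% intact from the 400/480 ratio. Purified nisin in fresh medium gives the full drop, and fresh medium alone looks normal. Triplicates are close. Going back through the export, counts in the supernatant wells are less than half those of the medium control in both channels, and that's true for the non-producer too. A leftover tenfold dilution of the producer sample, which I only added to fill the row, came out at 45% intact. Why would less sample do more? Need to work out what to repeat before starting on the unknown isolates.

Your supernatant is most likely too acidic for the reporter. On 2% glucose, L. lactis can reach pH 4 to 4.5, and a 1:1 mix can overwhelm even 200 mM MES. Acidic, lactate-rich samples can dim pHluorin2 and erase its two excitation peaks, leaving a meaningless ratio that can read as either "intact" or damaged. That explains the dim non-producer wells too. Tenfold dilution probably lets the buffer cope while leaving enough nisin for a partial response.

Less likely, the spent medium absorbs light or has a different background from your blank, which dilution and matched blanks would address. One plate should settle it:

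1. Measure the pH of both supernatants and of their 1:1 mixes with buffer. A mix more than about 0.2 units below the medium control points to acid.
2. Adjust a portion of each to the buffer's pH with 1 M NaOH. Avoid overshooting, since nisin is unstable in alkali and a higher external pH shrinks the ratio drop.
3. Run adjusted and unadjusted samples in twofold dilutions to 1:64, with your usual controls.
4. Spike purified nisin into both versions of the non-producer supernatant. If acid is responsible, only the adjusted one should give the normal full drop.
5. Subtract matching cell-free blanks from each channel before calculating ratios. If adjusted non-producer wells stay dim, check the supernatant's absorbance at 400, 480 and 510 nm.
6. Add a reading at 440 nm excitation, and trust the ratio only if it lies below the mean of the 400 and 480 readings. Intact and permeabilised cells both keep this trough. For dim or borderline wells, compare a full excitation scan with the controls.

You are ready for the unknowns when the adjusted producer gives a drop that fades with dilution and the non-producer matches fresh medium. If the producer is still weak, compare it with a spun-only sample, since nisin can stick to filters.

For the screen, use 0.5% glucose, adjust supernatants to the buffer's pH, check the mixed pH, and test two dilutions, such as 1:2 and 1:10. Have the spreadsheet flag any well, including apparent negatives, as invalid if the trough is missing or both channels collapse, because real permeabilisation lowers the 400 signal while 480 holds or rises. Recheck the pH of those samples and retest, with well diffusion of pH-adjusted supernatant as a fallback.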